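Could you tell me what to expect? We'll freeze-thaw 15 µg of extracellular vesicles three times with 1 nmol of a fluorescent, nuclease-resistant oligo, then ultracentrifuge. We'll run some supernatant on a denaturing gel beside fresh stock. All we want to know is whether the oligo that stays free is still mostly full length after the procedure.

Nucleases in the prep would be most people's concern, but your resistant oligo makes them an unlikely problem.

You are also splitting a small sample and examining one part, which misleads if the target ends up elsewhere. Seawater prefilters, for instance, remove bacteria that ought to pass, probably by catching them in fibres. In vesicle uptake assays, your spin can lose nearly all the loaded signal, probably through poor recovery, so people should use the whole mixture against matched free oligo.

Your pellet may be just as poor. However, your target is the free oligo, which stays in the supernatant however the vesicles behave. Any stray vesicles should add little, as most of the input probably never loads.

Go ahead with the spin. Load comparable amounts of supernatant oligo and stock, and compare band positions. Short oligos tolerate a few freeze-thaws, so expect one main band level with the stock.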